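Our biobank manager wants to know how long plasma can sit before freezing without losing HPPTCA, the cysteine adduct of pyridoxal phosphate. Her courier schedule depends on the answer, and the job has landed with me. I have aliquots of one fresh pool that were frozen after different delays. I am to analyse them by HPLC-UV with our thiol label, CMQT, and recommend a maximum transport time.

The usual approach would be to prepare everything together and inject straight after acid precipitation, shortest delay first, but that could hide a real loss. Unreacted CMQT only starts labelling HPPTCA in the acid, and the signal rises for some five hours at room temperature. The longest delays would get the most labelling time, so I might approve a courier who is too slow. Cysteine stays almost flat meanwhile and would not alert me.

I need every extract on the plateau, which lasts at least 48 hours. With only one laboratory's timings to go on, I will first track a spare preparation hour by hour and again the following day.

For the real batch, I will give 50 µL of each aliquot 15 minutes with 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Next comes 10 µL of 0.1 M CMQT for five minutes, followed by 10 µL of 3 M perchloric acid. Every tube must then spend five full hours at room temperature, still acidic and still containing its excess label.

Only then will I centrifuge (12,000 × g, ten minutes, 4 °C) and inject onto C18. I will use 0.1 M trichloroacetic acid (pH 1.7) with 11–40% acetonitrile across eight minutes, measuring the HPPTCA peak that precedes the aminothiols at 355 nm.

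The calibrators get the identical wait. I will make them by adding 1–100 µM to pooled plasma, from stock kept dark at 4 °C for under four hours, and subtract the unspiked height.

For each delay, the percentage remaining is 100 × delayed concentration / immediately frozen concentration. I will recommend the longest delay up to which results stay within the manager's tolerance. I must also tell her that the derivative's two-day stability says nothing about untreated plasma in a van.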